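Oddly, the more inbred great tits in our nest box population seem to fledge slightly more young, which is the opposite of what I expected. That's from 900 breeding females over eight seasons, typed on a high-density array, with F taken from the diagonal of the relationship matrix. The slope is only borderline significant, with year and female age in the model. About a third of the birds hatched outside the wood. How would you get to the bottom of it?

My first suspect is your measure of F. The diagonal of a standard relationship matrix reflects how far a bird's genotype lies from the sample average, and often weights rare alleles heavily. Immigrants carrying locally rare alleles can therefore score as inbred when they aren't, so your slope may really be about origin.

The quickest check is to plot the diagonal against observed heterozygosity, coloured by hatching origin. Truly inbred birds will have low heterozygosity, whereas high scorers with ordinary heterozygosity are just genetically unusual. Then switch to F_ROH, the fraction of the autosomes in homozygous runs, starting with a 1 Mb minimum and repeating at 5 Mb. Exclude the Z, since females have only one and look homozygous along it, and check that high F doesn't track poor call rate or plate. Refit with origin in the model, then in locally hatched females alone. If the slope disappears, you have your explanation.

Chance is the next candidate, given the borderline result. Close inbreeding is rare in great tits, so a handful of successful females could set the slope. See what happens without the ten highest values, and include female identity as a random effect if birds contribute several broods, or your standard error will be too small.

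If it survives, look at where the birds breed and how they were sampled. Related birds may cluster in good habitat, so add woodland section and a nest box random effect. And if females are caught while feeding chicks, early failures never get genotyped, which could hide the inbred birds that did worst. Compare genotyping rates for failed and successful nests, and analyse clutch size, hatching success and chick survival separately to see where the advantage arises.

You may well end up with an interval spanning zero. Report it per 0.1 of F_ROH, alongside the spread of F, because 900 mostly outbred females may be too few to detect modest inbreeding depression.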